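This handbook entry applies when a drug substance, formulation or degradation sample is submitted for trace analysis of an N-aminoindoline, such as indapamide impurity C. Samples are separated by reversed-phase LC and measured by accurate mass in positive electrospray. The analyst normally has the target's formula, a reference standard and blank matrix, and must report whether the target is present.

The usual practice is to extract only the calculated [M+H]⁺. These amines, however, can lose two hydrogens so readily that most of their signal falls outside that window, and a contaminated sample looks clean.

1. Calculate [M+H−2H]⁺ as well, by subtracting 2.01565. This step matters most. For impurity C, begin with m/z 147.0917 as primary and 149.1073 as support. Treat both candidates equally for untested relatives, because the preference rests on a single compound and instrument.

2. Plot each ion separately at about ±0.003 Da, adjusted to measured mass accuracy, so that peak shapes can be compared.

3. Acquire a full scan of fresh standard at low collision energy to limit fragmentation. Adopt the ion with the best reproducible signal-to-noise ratio in spiked matrix, even if this reverses the default. Do not demand the minor ion near the detection limit, where it disappears first.

4. Assign identity by retention time, running the corresponding aminoindole too where possible. Its protonated molecule is identical in formula to the dehydrogenated ion, so exact mass cannot decide. Matching, coeluting traces suggest oxidation after the column, and a separate peak suggests a distinct compound.

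5. Verify ion ratio and response across concentration, matrix and run order, because variable oxidation would distort the result.

6. If no amine is found, search for [M+H−4H]⁺ and the drug's other cleavage product, since released amine may have oxidised further. For indapamide, use 145.0760 in positive mode and 233.9633 in negative mode for 4-chloro-3-sulfamoylbenzoic acid. Compare the products with parent loss before excluding hydrolysis.

7. Retain [M+H]⁺ for compounds without an easy oxidation route. These include indapamide, whose amino group is acylated.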